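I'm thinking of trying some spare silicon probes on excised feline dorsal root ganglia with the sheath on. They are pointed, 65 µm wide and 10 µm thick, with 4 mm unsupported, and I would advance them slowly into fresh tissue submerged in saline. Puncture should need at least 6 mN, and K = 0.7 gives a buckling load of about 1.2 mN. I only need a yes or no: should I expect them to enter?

Drying can change a sheath's toughness, but your saline bath prevents it. What catches my eye is that the estimate counts on a round, mobile target to locate the tip. A column whose end slips is much weaker than one whose end stays put, which probably explains why shanks that pass this calculation can still fold on ganglia.

To mislead you, though, slipping would have to turn a predicted success into a failure. Your probes reach only a fifth of the required force with the tip pinned. They may well skate, but that can only lower the load they bear. The ordinary calculation answers your question: expect them to buckle without entering.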